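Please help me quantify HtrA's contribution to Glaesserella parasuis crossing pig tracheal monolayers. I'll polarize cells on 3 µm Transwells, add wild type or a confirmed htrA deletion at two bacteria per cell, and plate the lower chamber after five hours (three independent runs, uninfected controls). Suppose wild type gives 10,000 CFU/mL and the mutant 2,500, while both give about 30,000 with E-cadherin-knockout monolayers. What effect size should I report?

Your lower-chamber counts reflect both crossing and multiplication, so slower growth of the mutant deserves a look, particularly as HtrA helps bacteria tolerate stress. To explain a fourfold gap, the mutant would have to lose two doublings in five hours. That deficit should also appear with the E-cadherin-knockout monolayers, where the medium and timing are the same, yet both strains reach 30,000 CFU/mL. A general growth or plating defect is therefore unlikely to contribute much.

Could that equality simply be a ceiling? A density of 30,000 CFU/mL is orders of magnitude below culture saturation, and 3 µm pores pass these bacteria readily, so there is little reason to think that a limit conceals a fourfold difference.

Report that deleting htrA reduced bacterial recovery across intact monolayers by 75%, or fourfold, at five hours. The mutant-to-wild-type ratio is 0.25 on normal monolayers and about 1.0 on knockouts, so normalising to the knockout leaves the effect unchanged. Equivalently, wild type reaches about 33% of its knockout level and the mutant about 8%. Give the confidence interval from the three runs' log ratios. The pattern supports HtrA helping bacteria overcome an E-cadherin-dependent barrier, although it does not itself demonstrate direct cleavage.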